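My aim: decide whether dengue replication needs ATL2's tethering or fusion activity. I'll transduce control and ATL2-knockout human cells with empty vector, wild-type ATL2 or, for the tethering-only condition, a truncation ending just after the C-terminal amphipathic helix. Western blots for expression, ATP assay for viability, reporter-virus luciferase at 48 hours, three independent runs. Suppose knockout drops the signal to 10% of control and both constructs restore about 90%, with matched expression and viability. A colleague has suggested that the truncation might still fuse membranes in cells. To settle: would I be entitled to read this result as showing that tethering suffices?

The inference depends on the truncation being unable to fuse membranes in these cells, so what does it actually remove? Atlastins tether through GTP-dependent dimerisation of their GTPase domains across opposing membranes. Fusion also uses crossover of the helical bundles, the transmembrane segments and the amphipathic helix, which inserts into the bilayer and destabilises it. A cut just after that helix keeps every one of these parts. It removes only the distal tail, which in the main ATL2 isoform restrains fusion. The construct is therefore likely to fuse membranes, possibly more readily than wild type.

My colleague's objection thus goes to the heart of the experiment. Recovery from 10% to about 90% is what I would see if tethering sufficed, and also what I would see if dengue needed fusion and both proteins supplied it. Matched expression, viability and three runs cannot separate those explanations.

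I need a construct that deletes the amphipathic helix or disrupts its hydrophobic face, with a GTP-binding mutant as a control lacking both activities. I would have to confirm that the new construct reaches the ER and still tethers, and test for residual fusion by lipid mixing and by ER network rescue in atlastin-depleted cells at the same expression level.

No, I could not conclude that tethering suffices. The result would show that ATL2 supports dengue replication and that its tail beyond the amphipathic helix is dispensable for that role.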